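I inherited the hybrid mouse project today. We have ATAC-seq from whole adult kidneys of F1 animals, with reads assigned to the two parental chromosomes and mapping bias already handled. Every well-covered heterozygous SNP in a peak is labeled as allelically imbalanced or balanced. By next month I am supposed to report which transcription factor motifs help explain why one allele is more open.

Both alleles share a nucleus, but my reads still come from proximal tubule, collecting duct, endothelium and more. If I pool everything, a collecting duct factor will disappear among unrelated imbalances and motif matches it never occupies. Matching GC content won't rescue it.

So I need accessible regions for each cell type. A public adult kidney single-cell ATAC atlas will serve, whatever the strain. Regions open everywhere get their own set.

The background matters most. For collecting duct, I'll compare imbalanced SNPs with balanced SNPs lying in collecting duct regions too. Otherwise I would just rediscover which motifs those enhancers normally carry.

I'll subtract the less open allele's motif score from the more open allele's, call absolute differences above 2 altered, and vary that threshold. Each motif and set gets a Fisher's exact test, with one correction across them all.

Evidence for the gain is limited, so I'll run a covariate-matched pooled analysis alongside and compare. Imbalances too faint to detect in whole kidney will stay out of reach.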